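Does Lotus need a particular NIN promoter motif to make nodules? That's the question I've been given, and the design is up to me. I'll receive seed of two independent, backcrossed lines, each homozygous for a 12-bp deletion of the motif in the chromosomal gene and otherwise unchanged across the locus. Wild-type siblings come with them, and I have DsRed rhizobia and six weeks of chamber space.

Removing one site and reading off its job can mislead if the surrounding regulatory DNA has already been whittled down. In NIN transgenes, a 1-kb enhancer makes the Cyclops-binding element seem necessary for nodules, although they form without it given 5 kb. The omitted flanks may be supplying support of some kind.

For that to happen, flanks must have been omitted. My deletion sits in the native gene, with the enhancer and all its surroundings in place. Whatever requirement I find belongs to the plant's own locus, and I have no fragment lengths to compare.

I'll do the ordinary mutant comparison: grow both lines beside their siblings on low nitrogen, inoculate them together, and count total and infected nodules on each plant.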